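Put a plasmid into primary cells from the lining of an artery, and its protein may be barely detectable. They can make it, but they probably sense the incoming DNA and suppress it. A reaction to our procedure thus masquerades as a limitation of the cell.

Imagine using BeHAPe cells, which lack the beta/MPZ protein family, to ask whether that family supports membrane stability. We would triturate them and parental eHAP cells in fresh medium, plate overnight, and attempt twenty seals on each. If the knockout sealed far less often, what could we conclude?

Again a procedure stands between the resting cell and our readout. Fresh medium and shear take the place of the DNA, provoking blebs that obstruct seals in BeHAPe but not in its parent. We would overstate the fragility of undisturbed cells. Nor could we credit the missing family: restoring beta subunits doesn't cure the blebbing, which probably reflects an off-target mutation.

For a fairer test, include a rescue and prepare every group gently. Start conditioned medium over a week ahead, harvesting it a week after confluence. Lift with Versene the day before recording, keep the cells in that medium, and disperse them through a 10 µm mesh with minimal pipetting. Some blebbing will remain, so attempt all seals within about 30 minutes of adding bath solution.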